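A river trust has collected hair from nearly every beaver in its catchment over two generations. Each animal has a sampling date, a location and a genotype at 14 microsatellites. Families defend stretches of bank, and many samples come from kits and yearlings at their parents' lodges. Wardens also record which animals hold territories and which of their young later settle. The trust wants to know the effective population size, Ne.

The young still living at home are the telling detail. They fill the sample with siblings, many of which will never hold a territory.

Under random mating, two offspring share a father with probability 1/Nm and a mother with probability 1/Nf, where Nm and Nf are the effective numbers of each sex. Since 1/Ne = 1/(4Nm) + 1/(4Nf), Ne is four divided by the sum of those probabilities. Excess siblings therefore depress it.

This suggests that removing relatives over ever greater distances must raise the estimate. In a near-census, however, thinning beyond territory scale can lower it, by a third or more in wolves. Losing settled neighbours or shrinking a sample with few markers might explain this. The cause is untested and the evidence narrow, so calibrate for beavers:

1. Split the samples into single generations.
2. Simulate known kin from your allele frequencies to choose a first-degree relatedness threshold, such as 0.45.
3. Remove one member of each such pair only within about one family's home range.
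4. Run COLONY's full-likelihood method with the appropriate mating system, keeping sample size of the same order as Ne.
5. Repeat at shorter and longer distances, reporting every estimate and sample size. Compare equally sized random subsamples. Differences between cutoffs are not trends.
6. Calculate demographic Ne = (kN − 1)/(k − 1 + V/k), the reciprocal of the chance that two successful gametes share a parent. N counts territorial adults, and k and V are the mean and variance of lifetime offspring gaining territories, using completed lives. Favour the distance that tracks this across periods, using each period's final years if numbers are growing.
7. Cross-check with linkage disequilibrium estimates from local genetic groups, each within a radius of twice the mean dispersal distance. Sum them if FST is below about 0.2, since pooling structured groups biases this estimate downward.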